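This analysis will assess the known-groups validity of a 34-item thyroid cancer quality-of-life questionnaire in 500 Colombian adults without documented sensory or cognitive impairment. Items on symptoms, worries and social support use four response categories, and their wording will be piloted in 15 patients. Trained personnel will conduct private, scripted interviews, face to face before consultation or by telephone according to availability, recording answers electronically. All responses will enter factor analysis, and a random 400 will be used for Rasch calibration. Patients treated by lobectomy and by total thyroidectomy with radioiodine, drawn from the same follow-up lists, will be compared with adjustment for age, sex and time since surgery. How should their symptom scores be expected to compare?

Known-groups validation tests whether scores separate patients who have clinical reasons to differ. Total thyroidectomy requires lifelong hormone replacement and carries greater risks of hypoparathyroidism and voice change, while radioiodine can cause dry mouth, salivary swelling and altered taste. Lobectomy leaves functioning thyroid tissue and avoids many of these effects. Items covering these symptoms should register that difference.

Patients might answer some questions differently by telephone than in person. To distort the treatment comparison materially, that shift would need to be substantial across several items, and the share of telephone interviews would need to differ considerably between groups. Here, both modes use private, scripted interviews by trained staff, and mode follows availability among patients from the same lists. Any small shift should therefore affect both groups similarly, and responses will be pooled.

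Patients treated by total thyroidectomy with radioiodine are expected to report a greater symptom burden than lobectomy patients after adjustment for age, sex and time since surgery. The difference will probably be small to moderate, with overlapping distributions, and clearest for any salivary, taste, tingling and voice items. Worry and social support may differ less. The adjusted difference will be reported with its confidence interval and standardised effect size, and worse symptom scores in the more extensively treated group will be read as support for known-groups validity.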